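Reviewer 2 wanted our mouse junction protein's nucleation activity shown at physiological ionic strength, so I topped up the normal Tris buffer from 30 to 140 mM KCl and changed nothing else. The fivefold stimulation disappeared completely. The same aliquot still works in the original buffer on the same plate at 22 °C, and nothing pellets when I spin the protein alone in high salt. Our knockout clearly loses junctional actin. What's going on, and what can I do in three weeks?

Most likely, salt is screening electrostatic contacts with actin, since your controls argue against dead or aggregated protein. But raising only the salt can give a false negative, because a cell's warmth and lower pH favor actin assembly and may compensate. Alternatively, the activity needs concentrating or activating at junctions, or it's a low-salt artifact, common with basic proteins. The knockout can't distinguish these, because losing filament recruitment or stabilization also removes actin.

In week one, switch to 37 °C and pH 7.0 together, using MOPS or HEPES adjusted warm because Tris drifts with temperature. Recovery isn't assured, especially at 140 mM, so titrate protein up to tenfold higher at 30, 60, 100 and 140 mM KCl, with matched actin-only controls. Lower the actin if its lag gets too short, and keep your original conditions as a positive control. Recovery at higher protein concentrations suggests weakened affinity.

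In week two, if it's still inactive, stay at 140 mM, 37 °C and pH 7.0, cluster the protein on beads or add an available junctional partner, and test filament binding by cosedimentation.

Keep week three for repeats and writing. Report the salt series regardless, and if nothing restores activity, drop the physiological nucleation claim.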